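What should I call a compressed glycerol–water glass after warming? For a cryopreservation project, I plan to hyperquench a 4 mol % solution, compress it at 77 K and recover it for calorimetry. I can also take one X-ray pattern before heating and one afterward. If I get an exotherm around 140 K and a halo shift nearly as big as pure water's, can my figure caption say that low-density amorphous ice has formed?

Your two patterns cover only the end states, so they miss how the glass gets between them. Densified, hyperquenched 5.8 mol % LiCl gives both of your signals while apparently just relaxing. This isn't established for glycerol, and different labs get different results, so run your own control.

Pressure-anneal your glass and pure water alike. You could take them to 175 K at 1.9 GPa, lower the pressure to 0.15 GPa at 140 K, and quench to 77 K. Then compare first heating scans at ambient pressure and 30 K/min. Water shows its dense form's own glass transition near 120 K, before the exotherm. The key question is whether yours does too. A big 140 K transition on a second scan cannot answer that.

Also collect patterns during warming, looking for either a jump with two briefly coexisting halos or a smooth drift.

Keep your caption if the dense and expanded states have distinct glass transitions. If water has the lower transition while yours has one large step and a drifting halo, write "probably relaxed glass."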